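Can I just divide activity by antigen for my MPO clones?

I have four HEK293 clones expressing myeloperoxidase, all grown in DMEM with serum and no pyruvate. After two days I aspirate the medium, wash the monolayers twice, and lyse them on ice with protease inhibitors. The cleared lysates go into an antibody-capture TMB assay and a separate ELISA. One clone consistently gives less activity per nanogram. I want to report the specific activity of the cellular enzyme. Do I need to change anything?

Your calculation suits these samples, and you can keep your culture conditions.

The time to worry is when you compare MPO secreted into medium. There it sits for hours in hydrogen peroxide generated by the cells and by light acting on the medium. Some is permanently inactivated, the proportion depends on the line, and the ELISA still detects it. Missing pyruvate probably makes that worse. For those samples, you would include catalase during conditioning and collection, then wash it away at the capture step.

You, however, discard the medium and measure what was inside washed cells. That enzyme has not been sitting in the medium, and adding catalase to the culture does not improve intracellular specific activity. Go ahead in the ordinary way:

1. Harvest independent cultures of each clone at similar density, with identical washing and lysis. Include untransfected cells for background.
2. Load the cleared lysates onto high-binding plates coated with 2 µg/mL polyclonal anti-MPO. Wash after capture and develop with TMB for 30–45 minutes.
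3. Continue to give the ELISA its own wells, because the peroxidase reaction can damage the antigen you want to count.
4. Make both standard curves from a single purified MPO stock. Cover approximately 4–250 ng/mL for activity and 0.5–30 ng/mL for the ELISA, and dilute your lysates to fall within each curve.
5. Correct for dilution and report 100 × active MPO / total MPO, with the variation among cultures.

If that clone stays low, report that its intracellular MPO has lower relative specific activity. The ratio alone will not tell you why. A lysate contains MPO at several stages of maturation, including precursor that has yet to acquire heme, so processing would be a reasonable thing to examine next.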